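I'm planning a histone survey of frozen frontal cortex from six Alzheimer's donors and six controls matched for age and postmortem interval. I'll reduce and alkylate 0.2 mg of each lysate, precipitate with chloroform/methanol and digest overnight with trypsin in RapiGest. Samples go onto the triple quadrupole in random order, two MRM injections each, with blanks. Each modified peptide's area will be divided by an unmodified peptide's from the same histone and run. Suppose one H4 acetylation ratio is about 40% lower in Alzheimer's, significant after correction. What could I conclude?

You could conclude that this acetylated form of H4 is about 40% less abundant, relative to total H4, in your Alzheimer's cortex samples. That is an association in bulk tissue from six donors per group.

I wonder whether preparation or instrument drift could produce it. But the reference peptide comes from the same protein and run, so loading, protein recovery and overall sensitivity largely cancel. Digestion can vary between peptides, but both groups get the same protocol, and random injection order keeps drift from tracking diagnosis. What remains should mostly add scatter, making a spurious 40% shift unlikely. I'd average each donor's two injections and report the decrease with its confidence interval.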